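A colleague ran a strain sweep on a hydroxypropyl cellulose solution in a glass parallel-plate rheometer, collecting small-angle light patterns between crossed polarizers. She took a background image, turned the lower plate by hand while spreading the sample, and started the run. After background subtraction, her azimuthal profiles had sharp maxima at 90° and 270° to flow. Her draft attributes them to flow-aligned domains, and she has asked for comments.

The lower plate was turned after the background was taken, so that image describes a different patch of glass. Fixtures can produce streaks at these very angles, despite crossed polarizers, and the streaks can vary with plate position. Her subtraction could have left one intact. Nobody can tell from these profiles, and there is too little evidence to say how likely it is.

She should remove the sample and collect blanks at several lower-plate angles, ideally turning the upper plate too, with her original beam position, polarizers, and camera settings. Streaks in any of them call for cleaning or a clear plate position, followed by a new run. Persistent artifacts should be treated as missing data, using fixed sectors sized from the blanks, before she recalculates the profiles. The caption should identify the artifacts, blanks, and sectors.

Her interpretation becomes reasonable if all blanks are clear and the maxima return with strain after cleaning and reloading. In that case, they should stay unmasked. Until then, the draft should describe their origin as undetermined.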